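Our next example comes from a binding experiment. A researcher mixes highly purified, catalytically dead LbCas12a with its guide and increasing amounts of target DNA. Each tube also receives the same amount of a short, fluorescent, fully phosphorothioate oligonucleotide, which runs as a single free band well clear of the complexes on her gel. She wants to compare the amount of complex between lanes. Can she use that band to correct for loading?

Yes, she can. You would worry with active LbCas12a, which, once it finds its target, cuts even fully phosphorothioate or 2′-O-methyl bystanders. Then you would choose locked nucleic acid at every position, because partial substitution just slows or redirects cleavage. You would also check survival on a gel, since the evidence is sparse and labs report different outcomes.

But notice that her protein is catalytically dead. It binds target without cutting anything. She should simply subtract local background, divide each complex band by that lane's reference band, and compare the ratios.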